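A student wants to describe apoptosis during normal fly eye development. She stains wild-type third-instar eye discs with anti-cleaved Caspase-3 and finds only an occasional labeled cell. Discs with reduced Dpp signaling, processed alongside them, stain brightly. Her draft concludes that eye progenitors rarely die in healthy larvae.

**1. Do the bright discs justify her conclusion?**

No. They show that the staining worked. This antibody can label induced death well while leaving normal discs nearly blank, so its sensitivity to baseline death remains unproven. Extra discs would share the same bias.

**2. What should she do next?**

She should stain sibling discs with anti-cleaved Dcp-1, initially at 1:200, keeping the two rabbit antibodies in separate tubes. Using phalloidin to find the morphogenetic furrow, she should look just anterior to it, where Dcp-1 may label progenitors that Caspase-3 misses. On maximum projections, with imaging settings and threshold fixed, she should divide the positive pixels in the anterior eye field by all pixels in that field. Any signal should almost vanish when *reaper*, *hid* and *grim* are knocked down together.

**3. What if no band appears?**

Her staining may still be sound. Support for the band is limited, and laboratories differ for unknown reasons, which is why she must test her own controls. She can report little detectable apoptosis with either marker under her conditions, but cannot conclude that death is absent.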